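Time-resolved photoelectron spectroscopy is supposed to time each step as an excited molecule settles down. You fire a light pulse and collect the electrons it frees. Yet a whole step can be missing, possibly because that state takes more energy to ionise than you supplied. A detector that sees some forms of a thing need not see them all.

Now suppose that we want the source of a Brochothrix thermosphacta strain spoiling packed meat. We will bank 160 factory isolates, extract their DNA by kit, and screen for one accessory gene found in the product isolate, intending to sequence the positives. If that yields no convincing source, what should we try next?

You might suggest more swabs. But notice that every isolate has just one way to announce itself, and repeating a measurement preserves its blind spots. Our assay is the pulse, and a family member without the gene would be the missing state. Only the logic is shared, but it warns us that we could have the source in our freezer and have labelled it unrelated.

For Brochothrix, that is a suspicion. In Listeria monocytogenes, we know that lmo1118, used to recognise clonal complex 9, can be present in the reference and gone from its near twins. And while a spectroscopist can try more energetic light, extra cycles will never find an absent gene.

So go back to the negatives, and make each one prove that it is something else. Test for the factory's other lineages where assays exist, commonest first. Set your own cycle threshold cutoffs with known isolates at similar DNA amounts, because a late, spurious signal could throw out your match. Confirm the species of whatever remains unassigned, and sequence it. Then look for genomes very close to the product isolate, and check their reads for the gene.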